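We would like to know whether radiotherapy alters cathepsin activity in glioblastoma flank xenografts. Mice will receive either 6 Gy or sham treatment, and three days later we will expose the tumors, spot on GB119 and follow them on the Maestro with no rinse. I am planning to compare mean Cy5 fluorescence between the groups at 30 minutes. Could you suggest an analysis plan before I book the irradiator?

Each pixel will collect light from tissue, activated probe and weakly glowing intact probe. Mean Cy5 fluorescence merges the last two, so a difference in leftover probe could resemble a radiation effect. Activated GB119 on flank tumor also has a shifted spectrum, which offers a way to separate them, though only one instance supports this and neither its size nor its cause has been pinned down.

Record untreated tissue and the stage first. Using 2–3 µl drops at 10 µM, obtain an intact reference from newly spotted skin plus a tube of probe, and an activated reference from tumor at its peak, about 30 minutes in. Subtract autofluorescence from both. Unmix all four components and compare groups on activated signal only.

In each group, include normal tissue, which should read low, and a separate tumor site given probe with a 100-fold excess of GB111-NH2, which should suppress the signal. Keep every compared site unwashed.

Before testing for a radiation effect, rerun these sites without the intact component. If little changes, adopt one dye spectrum with baseline subtraction and the inhibitor control. Otherwise, retain both components and that control.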